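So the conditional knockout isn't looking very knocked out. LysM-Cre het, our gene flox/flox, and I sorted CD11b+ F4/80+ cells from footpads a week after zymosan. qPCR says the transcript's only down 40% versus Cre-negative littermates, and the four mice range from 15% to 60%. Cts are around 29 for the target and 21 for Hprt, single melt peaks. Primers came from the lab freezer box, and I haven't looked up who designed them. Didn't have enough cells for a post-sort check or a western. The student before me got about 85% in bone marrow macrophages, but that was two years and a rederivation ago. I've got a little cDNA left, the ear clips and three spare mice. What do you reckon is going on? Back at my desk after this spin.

My best bet is real but incomplete deletion. LysM-Cre efficiency varies with the locus and population, and recently recruited monocytes have had less time to delete than cultured macrophages. If your gene helps survival or recruitment, escapers will also be enriched. Next is sort contamination, especially eosinophils, which are CD11b+, F4/80-intermediate and poorly targeted. Third, the primers may sit outside the floxed exons and detect a surviving deleted transcript, or amplify genomic DNA. A genotype mix-up after rederivation is less likely, but cheap to exclude.

Check the primers before spending any cDNA or mice. Find their sequences and map them against the loxP sites. You want an intron-spanning pair with one primer inside a deleted exon. If they don't fit or can't be traced, order new ones and validate them on other cDNA before rerunning yours, with a no-RT control if any RNA remains. Meanwhile, genotype the ear clips for Cre and the wild-type, floxed and deleted alleles, since flox/+ mice would top out near 50%. Some deleted band is expected from myeloid cells in Cre-positive ears.

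If that doesn't explain it, give one genotyped spare zymosan, ideally alongside a Cre-negative control. Sort live CD64+ cells, excluding Siglec-F+ and Ly6G+ events, and split them by Ly6C if numbers allow. Collect straight into lysis buffer for RNA and DNA, and grow bone marrow macrophages from the same mouse. Measure the floxed exon by genomic qPCR against an undeleted locus.

Good deletion in both preparations points to your original gate, unless the transcript stays high, which points back to the RNA assay. Good deletion only in culture means footpad cells are escaping, while poor deletion in both implicates the line. The cultures will also give you enough for a western.

If Cre is the limit, breed flox/null mice so that only one allele needs excising, or try Cx3cr1-Cre. I'd avoid homozygous LysM-Cre, which also knocks out Lyz2.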